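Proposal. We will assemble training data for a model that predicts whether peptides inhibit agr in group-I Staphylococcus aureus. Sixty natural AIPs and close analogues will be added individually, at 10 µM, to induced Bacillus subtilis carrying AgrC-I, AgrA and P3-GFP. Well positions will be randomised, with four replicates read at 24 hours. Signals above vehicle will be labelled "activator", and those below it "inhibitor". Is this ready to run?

Review. The labels will be collected in a surrogate organism and then treated as facts about the native one. Signalling proteins can respond differently after a change of host, and when the differences cluster among related ligands, they don't average out as noise. A model can learn them as though they were chemistry.

Here, some true inhibitors would enter the training set as activators. Cross-validation wouldn't expose this, because the held-out labels would carry the same error. AIP-III is a definite example: it inhibits group-I S. aureus, but alone it gives about 70% of the cognate response in this receiver. The cause remains open, and the known reversals involve just the class of peptide you propose. Basal AgrA activity can also compress the activation window to around twofold, so magnitudes won't transfer reliably either.

Please revise before running. Establish the window with induced vehicle and saturating AIP-I, and run several known inhibitors alone, including AIP-II and AIP-III. Test all sixty both alone and against AIP-I, and add a partial-agonist label for those that raise the signal alone but lower it in competition. Use dose–response curves for any ranking. Record the host with every label, and use an S. aureus reporter to establish the direction of effect for the apparent activators, the partial agonists and the model's test set.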